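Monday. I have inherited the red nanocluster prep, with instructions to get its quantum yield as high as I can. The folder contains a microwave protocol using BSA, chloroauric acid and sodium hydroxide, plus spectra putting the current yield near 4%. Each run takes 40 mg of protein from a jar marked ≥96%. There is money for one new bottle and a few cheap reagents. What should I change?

The jar goes first. Moving to ≥98% is my biggest available gain, possibly because stray proteins compete for gold.

My instinct is to order defatted BSA and stop there, but that would leave out the fatty acids that help emission. If I were adding nothing, I would buy non-defatted. Since I want the maximum, I will order ≥98% defatted together with palmitic acid.

For six molecules per albumin, I need 6 × 40 × 256/66,400, or about 0.93 mg. At 15 mg/mL in ethanol, that is 62 µL. It can go in right after synthesis and should give me about 1.25 times the unsupplemented yield.

I cannot assume every supplier's protein responds alike. I will quarter my first batch and try 0, 1, 2 and 6 equivalents, scaled to 10 mg each, with matching ethanol. Brightness drifts in the fridge, so the old spectra make poor controls. I will read all four, diluted, on day four, exciting at 280 nm and comparing the red band's area per unit absorbance.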